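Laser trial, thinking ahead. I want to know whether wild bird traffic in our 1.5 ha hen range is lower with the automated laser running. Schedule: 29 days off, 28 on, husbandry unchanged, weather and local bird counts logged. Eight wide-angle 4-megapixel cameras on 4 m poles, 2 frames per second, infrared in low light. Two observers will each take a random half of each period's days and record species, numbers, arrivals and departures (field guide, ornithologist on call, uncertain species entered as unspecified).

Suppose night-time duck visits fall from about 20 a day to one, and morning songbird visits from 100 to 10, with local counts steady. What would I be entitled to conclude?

Your figures amount to roughly 580 duck visits falling to 28, and 2,900 songbird visits falling to 280. Any alternative explanation has to produce a ten- to twentyfold change in daily rate.

Missed or misidentified birds are the first candidate. Each camera covers roughly 1,900 square metres, and at 30 m a wide-angle pixel spans roughly 2 cm. A duck is then about 25 pixels long and a small songbird about seven, so some will be missed or unnamed, particularly at the edge of the infrared illumination. However, those limits apply in both periods, and even a five-second landing gives ten frames. Each observer also scores half of each period, so their differences largely cancel. Even if one detected 90% of birds and the other 60%, and they scored separate periods, the false reduction would be only a third. To explain your result, detection would have to collapse from, say, 80% to 4–8% just when the laser started. Misidentification on that scale would show up as a surge in other or unspecified birds.

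The other candidate is a change over time, since the periods are consecutive. That could shift the exact percentages, but steady local counts and unchanged husbandry leave little room for a tenfold natural decline in two quite different groups of birds. Weather severe enough to cause it should be evident in your log.

You would be entitled to conclude that wild bird traffic was much lower with the laser running, by about 95% for night-time ducks and 90% for morning songbirds, and that the laser is much the likeliest cause. Those figures describe visits, which may include repeat trips by the same birds, at this range over the four weeks tested.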